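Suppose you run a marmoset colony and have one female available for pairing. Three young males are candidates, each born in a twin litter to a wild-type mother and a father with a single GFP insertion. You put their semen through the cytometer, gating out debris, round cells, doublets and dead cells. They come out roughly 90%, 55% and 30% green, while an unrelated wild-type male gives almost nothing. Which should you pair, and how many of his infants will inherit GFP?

You cannot tell yet, because any of them might lack the gene. Marmoset twins exchange blood stem cells before birth, and a carrier's non-transgenic brother can have something like a third of his sperm score green with no detectable transgene in their DNA. The evidence for this is thin, and protein transfer from his twin's immune cells is only a possible explanation, so check each male's DNA yourself.

Blood and fresh skin won't do, since both contain the twin's cells. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days. Check the procedure on females with male littermates, whose treated cultures should lack SRY. Then run transgene PCR on fibroblasts and sperm, with a host-gene control and known positives and negatives.

Pair a male who is positive in both. If both are negative, expect no transmission, however green he looks. Retest weak or conflicting results with purified sperm. Any confirmed son should transmit his single insertion to half his infants, so those three percentages give you no ranking.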